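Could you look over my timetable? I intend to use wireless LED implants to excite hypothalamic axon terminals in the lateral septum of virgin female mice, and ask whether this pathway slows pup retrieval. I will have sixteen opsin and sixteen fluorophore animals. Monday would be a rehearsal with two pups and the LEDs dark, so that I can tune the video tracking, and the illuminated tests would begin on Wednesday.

Tune the tracking without pups. When perifornical urocortin-3 cell bodies are the target, a single unstimulated introduction to pups keeps virgins retrieving quickly despite later activation. Your rehearsal could likewise hide a working manipulation. Terminal stimulation may differ, so any rehearsal with pups would first need checking against a pup-free one in randomised opsin and control animals. For now, lighting the very first encounter is your best bet. Give both groups lit, dark and lit sessions on Monday, Wednesday and Friday, test the group-by-session interaction, and look for the deficit chiefly on Friday.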